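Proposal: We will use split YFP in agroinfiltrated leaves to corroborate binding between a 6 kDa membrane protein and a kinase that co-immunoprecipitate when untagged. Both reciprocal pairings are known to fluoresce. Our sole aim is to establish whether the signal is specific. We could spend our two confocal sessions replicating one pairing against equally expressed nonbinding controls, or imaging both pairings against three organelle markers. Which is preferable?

Review: Relying on one tagged form of so small a protein made me pause, because an appendage can cover the surfaces that direct a molecule around the cell. In leaves, reciprocal pairings can both glow while marking different organelles, probably for that reason. A claim about location would therefore require both pairings against every marker, with terminus and expression varied.

For a hidden compartment to mislead you, however, your conclusion must depend on the list of compartments. Yours concerns only whether an existing signal is specific. Association at one organelle counts even if a second goes unseen. Take the first option, and spend the sessions on one pairing and its controls.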